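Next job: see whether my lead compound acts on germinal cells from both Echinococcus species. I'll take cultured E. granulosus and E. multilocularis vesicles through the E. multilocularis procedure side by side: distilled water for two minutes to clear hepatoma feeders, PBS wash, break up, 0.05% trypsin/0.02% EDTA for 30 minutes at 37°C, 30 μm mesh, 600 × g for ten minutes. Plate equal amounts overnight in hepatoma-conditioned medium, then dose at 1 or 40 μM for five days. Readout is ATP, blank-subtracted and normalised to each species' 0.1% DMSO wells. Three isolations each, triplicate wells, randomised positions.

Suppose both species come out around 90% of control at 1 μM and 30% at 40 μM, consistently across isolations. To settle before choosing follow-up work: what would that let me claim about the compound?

If this result later proved misleading, I would look first at whose ATP you had measured. Hepatoma cells surviving the isolation could pass the mesh, grow in the conditioned medium and respond to the compound. That would give matching curves for both species with perfectly normal blanks and DMSO wells. However, feeders sit outside the laminated layer, directly exposed to the water, and you wash the vesicles before opening them. To explain the whole drop, survivors would have to supply at least 70% of control ATP in every isolation from both species. Even allowing for their larger size and faster growth, that is unlikely.

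The next step back is the borrowed procedure, since normalisation would conceal an E. granulosus preparation that was already dying. But the two species have the same basic vesicle structure, the laminated layer buffers the brief water exposure, and trypsin acts on very similar tissue once they are opened. Yields may differ, but I see no reason to expect selective failure. Raw DMSO signals well above blank and healthy aggregates in both species would be enough reassurance.

The remaining limit is cell identity. You are isolating germinal layer cells, which include germinative stem cells alongside differentiated cells. A 70% fall probably involves the stem cells, but the remaining 30% could include surviving ones, and ATP cannot separate killing from arrested growth or metabolic suppression.

You could therefore claim that the compound acts on cultured germinal layer cells of both species, reducing ATP-based viability by about 70% at 40 μM over five days, with little effect at 1 μM. The half-effect concentration probably lies between those doses, though two points cannot establish equal potency. That justifies full concentration curves alongside mammalian cells to assess selectivity, followed by intact-vesicle tests and EdU labelling or regrowth after washout if you want to claim stem-cell killing.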